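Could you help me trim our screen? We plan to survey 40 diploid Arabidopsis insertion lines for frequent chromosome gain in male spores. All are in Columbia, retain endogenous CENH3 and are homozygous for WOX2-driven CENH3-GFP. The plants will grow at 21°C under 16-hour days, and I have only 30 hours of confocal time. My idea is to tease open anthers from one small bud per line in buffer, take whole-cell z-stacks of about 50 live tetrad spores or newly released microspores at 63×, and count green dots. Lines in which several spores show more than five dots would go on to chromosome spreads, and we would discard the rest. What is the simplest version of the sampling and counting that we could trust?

I would expect five dots in a normal haploid spore, provided every centromere is labelled at the stage I image. Endogenous CENH3 should keep the tag from seriously disturbing segregation, homozygosity means every normal spore inherits the reporter, and 21°C makes temperature-induced errors unlikely.

Overlapping centromeres would hide some gains, while separated sisters or debris could add dots. Whole-cell stacks, a requirement for several abnormal spores and confirmation by spreads make those errors tolerable when gain is frequent.

The stage worries me more. Counting in tetrads assumes that the fusion is made and loaded during or immediately after meiosis. WOX2 is principally an egg and early embryo promoter, and activity in developing pollen would not guarantee a signal that early. Inheriting the transgene does not mean having the protein yet. Tetrads and newly released spores may therefore be dark or incompletely labelled, and with one small bud per line I could discard real positives as having no extra dots.

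Older, free uninucleate microspores allow more time for labelling and still carry the meiotic chromosome complement. Their walls autofluoresce more, and some abnormal spores may have died, but single chromosome gains generally survive that long. After pollen mitosis, two nuclei would complicate the count.

I would therefore sample mid-to-late uninucleate microspores, pooling two or three buds per line and counting 50 clearly labelled nuclei, several per stack. Three or more with over five dots would send a line to spreads.

My two precautions are to spend two hours first on a bud series from the parental reporter, finding the stage that reliably shows five dots, and to record dim lines as unscored rather than negative. That leaves (30 − 2) × 60 ÷ 40 = 42 minutes per line. I am fairly confident this will catch frequent gain, though unsure exactly when the signal becomes countable.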